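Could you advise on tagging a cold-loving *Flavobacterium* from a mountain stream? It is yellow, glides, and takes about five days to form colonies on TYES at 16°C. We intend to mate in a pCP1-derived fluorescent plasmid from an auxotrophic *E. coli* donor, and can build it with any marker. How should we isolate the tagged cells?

You'll be asking a drug to hold back a dense population for many days, in an organism where its performance is untested. If it falls short, untagged cells form colonies that pass for successes, and you may spend weeks studying the wrong ones.

For you, those would be stream bacteria that never took up the plasmid. Their relative *F. psychrophilum* can give hundreds of false positives on tetracycline-TYES by days 6–7, even with an empty donor, whereas gentamicin gives real transconjugants in 3–4 days and a clean control. Since the cause is unknown, I can only suspect the same in your isolate.

Try aac(6′)-aph(2″) first, but check susceptibility, because many flavobacteria naturally resist gentamicin. Test concentrations around 10 µg/mL against a plasmid-free mating, at full plating density for the whole incubation. Adopt a drug and dose only if that control stays blank, then restreak candidates and confirm by plasmid extraction.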